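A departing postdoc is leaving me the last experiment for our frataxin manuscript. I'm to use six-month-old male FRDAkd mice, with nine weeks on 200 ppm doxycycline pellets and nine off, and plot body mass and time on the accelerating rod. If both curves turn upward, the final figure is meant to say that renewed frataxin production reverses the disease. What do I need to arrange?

Body mass and rod times can rebound in these mice while brain, heart and muscle still lack most of their frataxin. Rising curves therefore won't support that caption, especially as changing pellets ends drug exposure too.

Not every lab gets the same result, so I need our own blots of each affected tissue just as the curves turn, with still-induced and wild-type lanes. To call frataxin sufficient, I need improvement without stopping doxycycline. I'll book week 10 injections of shRNA-resistant frataxin or empty vector for mice staying on the pellets, and plot them beside the washout animals.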